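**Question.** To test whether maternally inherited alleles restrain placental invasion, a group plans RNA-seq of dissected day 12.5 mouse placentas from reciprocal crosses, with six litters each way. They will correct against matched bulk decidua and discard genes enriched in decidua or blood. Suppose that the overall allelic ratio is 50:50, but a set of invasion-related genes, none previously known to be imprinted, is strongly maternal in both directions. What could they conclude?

**Model answer.** The transcripts are assumed to be fetal because they were recovered with a fetal organ. Yet dissection also brings along whatever adheres at the boundary, and an extract keeps no record of position, so the interior's content is overstated. Bacteria grown from a crushed lymph node, for example, may have lodged in its capsule without ever entering the immune tissue.

Here the boundary holds the mother's cells at the invasion front. They contribute only her alleles, whichever way the cross is made, and could well express invasion-related genes. The group risks reporting the uterus's response to invasion as imprinting in the fetus.

Neither the balanced overall ratio nor the filters make that unlikely. This narrow layer is probably so diluted in bulk decidua that its special genes look ordinary there and are undercorrected. The group can conclude only that the tissue shows maternal bias, with allelic usage in trophoblast unresolved and imprinting not disproved.

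They should map each transcript in situ, remembering that a trophoblast signal doesn't clear a gene, since both sides often express it. They should then measure allelic ratios in cells of verified fetal genotype, and admit only genes biased in those cells to the test of their hypothesis.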